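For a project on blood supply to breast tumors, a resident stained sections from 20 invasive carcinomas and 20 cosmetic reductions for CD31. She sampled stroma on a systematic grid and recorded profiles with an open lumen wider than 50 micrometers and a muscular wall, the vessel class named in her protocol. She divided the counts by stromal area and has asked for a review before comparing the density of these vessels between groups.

How well CD31 detects breast vessels depends on the kind of vessel. Capillaries in normal lobules can carry CD36 while showing neither CD31 nor von Willebrand factor, whereas larger normal vessels and carcinoma vessels are mostly CD31-positive. A comparison of total microvessel density can therefore shortchange normal tissue unless validated vessels with either CD36 or CD31 are counted.

Her protocol covers only muscular vessels wider than 50 micrometers. Lobular capillaries fall far below that size and would be excluded however they stained. CD31 is suitable for both groups, and adding CD36 would not be expected to change her counts.

She should go ahead, calculating one density per patient and comparing the groups with a confidence interval. The result should be described as the density of larger muscular vessels.

Laboratories have reported mixed findings on breast vessel markers, so a brief check of her existing slides is sensible. These vessels are recognizable on the counterstain, and she can confirm that their lining stains in both groups.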